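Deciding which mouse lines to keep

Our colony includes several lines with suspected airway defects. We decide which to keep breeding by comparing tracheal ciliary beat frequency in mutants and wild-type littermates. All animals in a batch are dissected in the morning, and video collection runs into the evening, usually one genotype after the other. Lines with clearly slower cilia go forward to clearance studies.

1. Prepare 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, and use it from the first cut. It carries beating through twelve hours without calcium, magnesium or buffer. Without glucose, tissue filmed late slows and can mimic a defect.
2. Keep everything at 37.5 °C in room air. Hours in the refrigerator can cost about half the beating cells.
3. Dissect and film each mutant alongside its littermate, alternating which goes first. Frequency gains about a third during the day, so filming all wild types last could make a normal line seem slow.
4. Divide each mutant's frequency by its partner's, and base breeding decisions on these ratios across pairs. This accounts for drift shared by both genotypes.
5. Count beating cells and track 1 µm beads before dropping a line, because normal frequency can accompany absent transport.
6. Confirm drift, viability and pH in a day-long pilot against L-15 with 10% fetal bovine serum, since the bath is only lightly validated. Supply calcium if the suspected defect depends on extracellular calcium.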